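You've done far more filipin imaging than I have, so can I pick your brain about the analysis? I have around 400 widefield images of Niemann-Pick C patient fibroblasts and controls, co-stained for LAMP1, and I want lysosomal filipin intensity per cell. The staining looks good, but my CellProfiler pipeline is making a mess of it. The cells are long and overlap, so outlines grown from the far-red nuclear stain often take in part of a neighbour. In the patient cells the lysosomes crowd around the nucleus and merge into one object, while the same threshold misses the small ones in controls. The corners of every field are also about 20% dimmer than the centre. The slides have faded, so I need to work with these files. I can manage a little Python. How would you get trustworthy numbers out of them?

I'd stop segmenting individual lysosomes and measure filipin within one LAMP1 mask per cell, so merging no longer matters. You can do that in CellProfiler, with Cellpose supplying the outlines.

Correct the shading first. Subtract the camera offset, then run CorrectIlluminationCalculate for each channel across all images from a session, pooling genotypes, with the Regular option and heavy smoothing. The result should look like a smooth dome. Divide by it, then subtract each image's background, measured in cell-free areas.

For outlines, give Cellpose the nuclear channel and a LAMP1 copy with its contrast stretched to reveal the cytoplasm. Correcting 10 to 20 fields from both genotypes in its interface and retraining usually helps with long cells. Import the label images as objects, and discard cells that touch the border, overlap substantially or lack exactly one nucleus, recording the losses per group. If outlines remain poor, hand-draw 30 to 50 randomly chosen, separable cells per line with filenames hidden, or report each field's lysosomal signal divided by its nuclear count.

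Build the lysosome mask from LAMP1 only, since using filipin would bias the answer. Catch small puncta with EnhanceOrSuppressFeatures, set to Speckles at roughly 1 to 2 µm converted to pixels, followed by a threshold. That filter hollows out big clusters, so combine the result with an Otsu mask of the unenhanced channel. Use identical rules for both groups and inspect about 20 overlays before running everything.

Measure on the corrected, unenhanced filipin image. Make integrated intensity within the mask your main readout, and report mean intensity and mask area to distinguish brighter lysosomes from more of them. Widefield haze inflates crowded regions, so check that whole-cell filipin agrees and that the result survives moving the thresholds by 20%.

Finally, confirm that exposures match and patient cells aren't saturated, since clipping understates the difference. Summarise by cell line and experiment, with donors as your biological replicates.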